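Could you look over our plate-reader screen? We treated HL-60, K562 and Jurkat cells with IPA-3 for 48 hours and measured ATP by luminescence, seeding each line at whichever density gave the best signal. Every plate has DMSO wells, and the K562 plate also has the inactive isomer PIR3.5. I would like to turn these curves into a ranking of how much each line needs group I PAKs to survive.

A well dims according to how much compound its cells accumulate and everything that compound does inside them, whether or not PAK is involved. This applies to PIR3.5 too, and its toxicity depends on the line. At 20 μM over two days, expect it to kill most HL-60 cells while IPA-3 kills a minority. Your K562 control therefore cannot cover the screen.

First, give every line DMSO and both compounds at 5, 10 and 20 μM for 48 hours at one fixed density. Confirm death with propidium iodide, since ATP also reflects growth and metabolism.

Next, judge each line separately. PIR3.5 wells resembling DMSO argue against shared redox toxicity, although they cannot prove specificity. Where PIR3.5 kills substantially, report it without subtracting it or declaring IPA-3 off-target. Those lines need an unrelated PAK inhibitor and genetic depletion, so arrange both for HL-60 now.

Before ranking anything, measure exposure. Thinly seeded cells can accumulate more IPA-3, and a seemingly resistant line may just hold less. Take unstained cells from parallel wells to a flow cytometer after one hour, exciting at 405 nm and collecting at 450 nm. Relative concentration is (treated mean fluorescence − untreated mean fluorescence) / cell diameter³. Keep viability dyes out of that channel.

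At two hours, before death depletes total PAK, blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins. Skip phospho-stathmin Ser16, which is unlikely to respond. Look for dephosphorylation and death at similar doses, usually half-maximal between 5 and over 20 μM.

Finally, assess knockdowns by residual phospho-PAK, which can persist after most of the protein is gone. Matching curves are indirect evidence, so call killing PAK-dependent only when comparable, independent suppression reproduces it.

The HL-60 warning rests on one dose in one laboratory and remains unexplained. Your new plates will show whether it applies to your cultures.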